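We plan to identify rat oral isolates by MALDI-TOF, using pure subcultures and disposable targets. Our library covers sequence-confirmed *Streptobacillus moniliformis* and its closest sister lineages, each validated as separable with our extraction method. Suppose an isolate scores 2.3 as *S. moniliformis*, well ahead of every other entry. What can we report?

Carry-over from earlier runs isn't a concern with disposable targets. The more interesting issue is naming something by resemblance, which misleads when its nearest rivals were never considered. With a sparse library, a *Streptobacillus* at about 89% genome identity can score as *S. moniliformis* and pass both diagnostic PCRs, though distant relatives fail. Only the genus is then secure. Experience of this is mixed, so owners of such libraries should check theirs.

But the mistake depends on the sister lineage having no entry to compete for the match. Yours have entries and are known to separate under your conditions, so an isolate belonging to one should match it best. This is just the setting in which routine calls can be trusted. Report *S. moniliformis*, with the score and library version, and no further sequencing.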